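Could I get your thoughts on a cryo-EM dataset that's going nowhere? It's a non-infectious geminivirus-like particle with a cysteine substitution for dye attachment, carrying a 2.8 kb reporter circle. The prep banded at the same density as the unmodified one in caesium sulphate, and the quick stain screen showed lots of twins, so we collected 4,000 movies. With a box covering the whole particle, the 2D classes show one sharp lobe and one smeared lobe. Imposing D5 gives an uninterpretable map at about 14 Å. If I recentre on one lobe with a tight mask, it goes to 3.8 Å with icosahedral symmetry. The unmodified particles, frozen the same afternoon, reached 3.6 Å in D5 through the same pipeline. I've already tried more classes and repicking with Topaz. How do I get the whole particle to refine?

Your two lobes probably aren't in a fixed relationship, so there may be no single D5 structure to refine. I suspect "doubles": with full-length DNA, a coat protein that can't build the waist can still make two adjacent shells, probably tethered by that DNA. A flexible waist is also possible, and either way your control points to the substitution or labelling. Buoyant density reports composition, so it wouldn't reveal this. The 3.8 Å map doesn't prove normal halves either, because icosahedral averaging fills in the missing capsomer at the waist.

First rescore your stain images blind alongside the unmodified prep, which may also contain doubles. True twins have a straight, full-width junction, while doubles have two rounded outlines.

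Then symmetry-expand the icosahedral lobe alignment and classify without alignment using a mask over one fivefold vertex. A true half should have one open vertex facing its partner. Also align both lobes independently and plot their separation, tilt and twist, treating the unmodified data identically. A spread around the native geometry means a hinge. Closed shells with larger separations and random orientations mean doubles or singles stuck together, and processing won't rescue them.

If it's a hinge, keep the orientations that put the open vertex on the axis, remove duplicates and refine that half in C5. Then re-extract the whole particle and run multibody or local refinements in C1, subtracting the opposite lobe. Try D5 only on pairs close to native geometry, using the unmodified map filtered to 30 Å as the reference. A few thousand good particles may give a useful map. Otherwise, a C5 half plus the distribution of angles is a legitimate result.

Closed shells could also be joined by disulphides through the new cysteine, or sticky dye if already attached. Block free thiols with N-ethylmaleimide and compare reducing and nonreducing gels. Treat another aliquot with 5 mM neutralised TCEP and count pairs in stain against a mock treatment, since handling alone can split doubles. Separation only on reduction points to disulphides.

I wouldn't collect more from this prep. Next time, keep it reduced until labelling, cap leftover thiols, and screen labelled and unlabelled samples in ice. Locate the substitution in your 3.6 Å map, and move it if it's near the waist in any subunit, or if reduced, unlabelled protein still gives only doubles and singles.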